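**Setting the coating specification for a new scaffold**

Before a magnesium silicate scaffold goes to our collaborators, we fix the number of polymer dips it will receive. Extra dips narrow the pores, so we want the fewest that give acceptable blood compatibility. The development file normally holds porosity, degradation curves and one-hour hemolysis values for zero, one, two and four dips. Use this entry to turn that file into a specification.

1. Obtain 24-hour hemolysis data before fixing the dip count. The ceramic keeps changing its medium, so an early pass at every thickness can conceal heavy later lysis at some.
2. Run every dip count in triplicate at 37 °C, with separate 1-hour and 24-hour tubes. Match mass, volume and buffer so that loading cannot explain a difference.
3. Include saline controls, water-lysed controls and cell-free scaffold blanks for each duration, because the background changes overnight.
4. Centrifuge twice, subtract the 700 nm absorbance from the 541 nm absorbance, and take off the blank. This keeps particles from counting as hemoglobin.
5. Calculate 100 × (test − saline)/(lysed − saline) with controls of equal age, so that the percentage reflects the scaffold.
6. Soak the favored version in dilute lysate for 24 hours, since hemoglobin loss can imitate protection.
7. File both readings and select the fewest dips that keep 24-hour lysis low. Degradation curves cannot replace this measurement, because mass loss need not track lysis.
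8. Treat the result as comparative. Supporting evidence is slim, and tubes lacking plasma or fluid exchange probably exaggerate injury.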